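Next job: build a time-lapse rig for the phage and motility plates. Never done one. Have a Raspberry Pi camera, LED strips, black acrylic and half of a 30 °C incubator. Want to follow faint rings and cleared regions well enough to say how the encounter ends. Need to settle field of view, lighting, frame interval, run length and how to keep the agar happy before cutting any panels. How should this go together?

Build a darkfield box around a large plate, because leftover attractant can draw a widening sector's flanks back together, leaving a narrow travelling infection. I'd cover 26 cm square for a 24 cm dish. If space is tight, 15 cm dishes work but may miss that ending. Mock it up in cardboard, with the camera about 40 cm overhead.

Light obliquely from below, with baffled LEDs around the perimeter and a matt black background, since acrylic reflects. Lock focus, exposure and white balance. Shoot every five minutes for 48 to 72 hours, lighting only during exposures, and leave the Pi outside to limit heat. Call the outcome only once gap width at the front stops changing.

Pour 0.3% agar about 4 mm deep, level it, inoculate near a corner with phage 2 cm ahead and wrap the rim. Prewarm everything, and gently heat the lid if it fogs. Run one phage-free plate for the full duration before cutting panels.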